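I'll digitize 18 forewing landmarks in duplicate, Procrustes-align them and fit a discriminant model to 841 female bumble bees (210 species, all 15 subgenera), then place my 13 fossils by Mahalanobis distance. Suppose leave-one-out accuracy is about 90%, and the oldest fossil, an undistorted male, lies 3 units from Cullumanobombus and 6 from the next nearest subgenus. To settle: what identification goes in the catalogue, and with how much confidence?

The first thing I would weigh is that you are placing a male against an entirely female reference set. Bumble bee wings do differ between the sexes, so he could be displaced in shape space, but the size and direction of that displacement matter. With 15 groups you have up to 14 discriminant axes, on which a typical specimen lies roughly 3.7 units from its own centroid. At 3 units, your fossil is an ordinary fit to Cullumanobombus, while 6 is a poor fit to the runner-up.

Merely producing a tie would take a shift of at least 1.5 units in the least favourable direction. Making a typical member of another subgenus fit this well would take several units, aimed close to Cullumanobombus. Males share the basic venation of their females, and your axes emphasise differences that hold across many species, so a sex effect that large and that well aligned is unlikely. Running a few modern males from the two nearest subgenera through the model would be a cheap confirmation, but I would not hold up the entry for it.

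The other risk is that the model must choose a living subgenus even if the fossil belongs to an extinct lineage. A large distance from every group would warn of that, and you do not see one. A close stem relative with similar wings remains possible, which matters mainly if the fossil is used to date the crown group.

I would catalogue it as Bombus (Cullumanobombus), male, assigned on forewing shape against a female reference set, with good confidence. Record both distances and the roughly 90% cross-validated accuracy, along with the rate for that subgenus. The squared distances of 9 and 36 give a formal posterior near one, but the cross-validation figure is the more realistic guide to reliability.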